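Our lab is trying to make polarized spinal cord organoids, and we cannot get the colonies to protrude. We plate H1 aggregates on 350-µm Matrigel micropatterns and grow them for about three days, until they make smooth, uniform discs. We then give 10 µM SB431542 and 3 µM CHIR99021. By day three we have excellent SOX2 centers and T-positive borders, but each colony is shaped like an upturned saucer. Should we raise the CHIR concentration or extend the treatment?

Keep the dose and duration, and induce earlier. By the time your discs are smooth and complete, they are likely to form domes, which are the saucers you describe. Colonies induced with room left on the island usually form bell- or ring-shaped protrusions.

Your staining does not rule this out, because confinement generally establishes the SOX2 center and T border even in crowded colonies. Protrusion seems also to require a balance between outward migration at the edge and tension in the center. Crowding may upset that balance, although this is unproven.

1. Seed aggregates on the same patterns. Your diameter lies within the 200–350 µm range for central protrusions, whereas 500–700 µm gives doughnuts. Switching to single cells would require separate calibration.
2. Feed the following morning and examine the islands that afternoon. Estimate coverage by dividing the area occupied by cells by the area of the island.
3. Start induction when most islands are at least about half covered and still have visible bare Matrigel. This is the step that matters most. If they are already full, start over with fewer cells.
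4. Treat with 10 µM SB431542 and 3 µM CHIR99021 for three days, with daily medium changes. Center and edge should separate on day two, and upward growth should follow during day three.
5. Take confocal side views and record shape independently of staining. Count a protrusion only where tissue rises locally from a flat base.
6. Free the protruding colonies gently, without enzymes. Place one in each low-attachment well and culture for six days with 20 ng/mL bFGF.

The density effect is mostly a qualitative observation from a single line, and the best coverage is not precisely known. On your first attempt, set up cultures at approximately 50%, 70% and 90%, with your present confluent condition as the control. Choose by how often and how high they protrude on day three. Avoid simply going as sparse as possible, since below confluence more cells tend to produce longer protrusions.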